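Dear student,

Seeing dentate neurons grow more active over weeks of imaging, a hasty reader might credit learning. But a slow calcium indicator, strongly expressed, itself makes these mouse neurons more excitable, possibly by buffering calcium. It can even cause seizures that early and final checks miss.

Whatever we put into tissue to observe it may change its behaviour, even when our checks look good. I thought of this on reading your plan.

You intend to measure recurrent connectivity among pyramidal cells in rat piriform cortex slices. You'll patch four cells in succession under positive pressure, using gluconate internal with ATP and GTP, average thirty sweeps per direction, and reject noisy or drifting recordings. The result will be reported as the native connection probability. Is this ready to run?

Your counterpart to the indicator is the solution escaping from each pipette, and your quality criteria apply only after it has arrived. The indicator pushes activity up, but here I'd suspect an undercount, and a false claim of sparse wiring.

That direction comes from rat CA3, where whole-cell recording can hide connections, possibly through spilled ATP and GTP. Clean recordings give 1% or less, against 4–5% without nucleotides or by voltage imaging. The evidence is slim, and piriform cortex may differ.

Before starting, add an ATP/GTP-free condition in separate, interleaved slices. Match age, temperature and spacing, budget about 500 directions per condition, and track rundown. Compare the two rates before calling either native.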